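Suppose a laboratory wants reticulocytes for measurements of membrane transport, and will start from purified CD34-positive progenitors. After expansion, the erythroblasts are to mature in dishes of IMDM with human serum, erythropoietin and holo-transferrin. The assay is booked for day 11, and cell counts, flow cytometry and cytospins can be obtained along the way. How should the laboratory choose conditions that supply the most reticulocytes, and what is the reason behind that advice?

A reticulocyte harvest arises from two processes. Erythroblasts divide and survive to give N cells, and a fraction f of those cells have expelled their nuclei. The yield on a given day is therefore Y = N × f.

Both terms can depend on the basal medium. For erythroblasts grown from unsorted adult blood mononuclear cells, day 8 enucleation is about a quarter in IMDM and over half in human plasma-like medium (HPLM), even with 10% serum. HPLM raises N as well. Varying only the supplements would never reveal this.

The cause is not known. HPLM's plasma-like levels of nutrients and salts might explain it, but the responsible components have not been identified. HPLM with 2% serum does work for CD34-derived erythroblasts, although a benefit over IMDM is not established for them. The laboratory must therefore measure the ratio Y(HPLM)/Y(IMDM), and each step follows from that need.

1. To hold the cells constant, divide one batch between the two bases at the same density.
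2. To hold the additives constant, give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Refresh on days 3 and 6, and match any later feeding.
3. To obtain N, count cells while excluding extruded nuclei under 7 µm.
4. To obtain f, score the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins.
5. To allow for timing, calculate Y on both day 8 and day 11. Enucleation is still rising on day 8, and whether HPLM lifts its final level is unresolved.

An early ratio above one that falls to one by day 11 means that HPLM is merely faster. Poor yields in both media point toward the cells or supplements. Enucleation alone does not guarantee normal transport, so that needs its own check. If HPLM leads on day 11 and does so with other donors, the laboratory should adopt it. Otherwise it should stay with IMDM.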